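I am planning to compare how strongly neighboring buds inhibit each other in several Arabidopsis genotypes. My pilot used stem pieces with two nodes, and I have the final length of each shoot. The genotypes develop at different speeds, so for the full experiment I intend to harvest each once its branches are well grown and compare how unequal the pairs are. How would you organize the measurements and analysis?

Build the experiment around the order in which the buds grow. In some genotypes the leading branch often stops, and the inhibited bud then makes up the distance. Waiting for well-grown branches can therefore make strong competition look weak, and it does not ensure matched stages.

Record both lengths every day, allowing 10–12 days, or about 19 for slow lines. Draw one path per explant, with the top bud on one axis and the bottom bud on the other. Classify it as simultaneous if it follows the diagonal, dominant if it stays beside an axis, or sequential if it leaves an axis sharply for the diagonal. Compare these proportions across genotypes, checking on time curves whether late buds started as their partners slowed.

Only then interpret the relative growth index, the longer length over the summed lengths. Include explants with a bud growing faster than roughly 2.5 mm/day, provided that threshold suits your curves. A low index supports weak competition only where growth was simultaneous.

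Report percentage activation and the longest bud's lag and peak rate separately. Add one-node explants to see whether delay or arrest happens without a competitor.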